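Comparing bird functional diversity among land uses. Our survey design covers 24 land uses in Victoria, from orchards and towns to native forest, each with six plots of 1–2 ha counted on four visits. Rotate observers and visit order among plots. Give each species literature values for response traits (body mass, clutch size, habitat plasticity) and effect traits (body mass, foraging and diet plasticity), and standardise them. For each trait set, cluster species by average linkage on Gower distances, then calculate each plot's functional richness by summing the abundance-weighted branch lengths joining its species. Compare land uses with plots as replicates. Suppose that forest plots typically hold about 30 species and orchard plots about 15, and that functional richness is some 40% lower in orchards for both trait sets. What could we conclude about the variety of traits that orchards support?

The obvious reading is that orchards filter out certain kinds of bird, leaving a narrower range of traits. However, summed branch length tends to rise with every species added, even when species are drawn at random. Halving the species count removes many terminal branches while retaining most deep ones, so a fall of roughly 40% could easily occur without any trait filtering. Abundance weighting does not remove this dependence, and agreement between the trait sets adds little because both use the same species and share body mass.

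To separate the explanations, repeatedly shuffle species identities on the dendrogram, keeping each plot's species count and abundances fixed. Compare land uses by how far their plots depart from these null values. Orchards falling further below expectation than forests would support filtering.

For now, we can conclude that orchards hold fewer species and correspondingly less total branch length. We cannot conclude that their birds are more alike in traits than any 15 species from the regional pool would be.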